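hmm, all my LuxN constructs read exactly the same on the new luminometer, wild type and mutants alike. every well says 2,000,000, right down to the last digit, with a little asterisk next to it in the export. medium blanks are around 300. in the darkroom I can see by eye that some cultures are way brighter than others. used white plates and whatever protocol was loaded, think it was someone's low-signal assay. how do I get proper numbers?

Your detector is saturating. The 2,000,000 is the reporting ceiling and the asterisk almost certainly flags overflow, so those wells need rereading.

Copy the protocol and lower the gain or turn on the attenuation filter, whichever your instrument offers, then shorten integration to about 0.1 seconds. Adjust until your brightest culture reads below about half the ceiling, and keep those settings for every sample. If it's still too bright, use black plates, which also reduce crosstalk, or a smaller volume.

Check linearity with a twofold dilution series of the brightest culture in cell-free spent medium, read immediately, since fresh medium dilutes the autoinducer and can change LuxN signaling. Shake briefly before reading because luciferase needs oxygen, then subtract the blanks and divide by OD600.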